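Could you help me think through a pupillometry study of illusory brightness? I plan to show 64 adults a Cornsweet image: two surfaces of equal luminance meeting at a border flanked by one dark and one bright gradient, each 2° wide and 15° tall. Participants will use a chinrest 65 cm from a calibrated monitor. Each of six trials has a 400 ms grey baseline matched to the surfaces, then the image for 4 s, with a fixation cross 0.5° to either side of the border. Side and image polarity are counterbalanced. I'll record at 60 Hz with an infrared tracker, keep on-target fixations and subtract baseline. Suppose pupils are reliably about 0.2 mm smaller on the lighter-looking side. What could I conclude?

Reading pupil size as a response to perceived brightness works best with uniform patches or images matched around fixation. It relies on the conditions delivering the same light to the central retina, which strongly influences the pupil. Your Cornsweet surfaces match only beyond the gradients. At 0.5° from the border, fixation falls well inside a 2° gradient, so the fovea receives more light on the lighter-looking side and less on the darker-looking side.

Could that produce 0.2 mm? Shifting gaze by 1° barely changes total light at the eye, so a very faint edge might contribute little. With appreciable gradient contrast, however, a local response of roughly a tenth of a millimetre or more is plausible. Counterbalancing cannot remove it, because the bright gradient always accompanies the lighter-looking surface, and subtracting the grey baseline leaves it intact.

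You could conclude that pupil size depends on which side of the edge is fixated, but you could not attribute that to the illusion. The ordinary light reflex predicts the same direction. Move fixation several degrees beyond the gradients, onto the equal-luminance surfaces, and add a control that keeps the gradients but weakens the illusion, confirmed by brightness matching. A larger pupil difference with the intact illusion would support your interpretation.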